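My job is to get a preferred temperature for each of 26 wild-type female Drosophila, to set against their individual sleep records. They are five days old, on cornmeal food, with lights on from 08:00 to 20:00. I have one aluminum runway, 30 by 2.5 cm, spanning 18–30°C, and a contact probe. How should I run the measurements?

With one instrument and one subject at a time, whatever wait I choose gets paid 26 times. A long series turns into a sweep through the day, and if the trait changes with the hour, position in the series gets recorded as individuality.

Flies choose warmer spots as the light period goes on. If I borrowed the customary 20 minutes, I'd need over nine hours with handling, and my last females would look like warmth lovers. That could blur a real relationship with sleep.

But that custom comes from group assays. A lone fly settles in about three minutes, and a reading then is much the same as one at 10 or 20. I don't know why it's so quick, and the evidence is limited, so I'll first compare those three times on about a dozen spare flies each.

Unless that shows a drift large enough to matter, I'll equilibrate the gradient for ten minutes, introduce a female, leave her undisturbed for three, and take one reading where she sits, without tracking. Allowing 90 seconds to retrieve her and recheck the gradient, all 26 will fit between 14:00 and 16:00.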